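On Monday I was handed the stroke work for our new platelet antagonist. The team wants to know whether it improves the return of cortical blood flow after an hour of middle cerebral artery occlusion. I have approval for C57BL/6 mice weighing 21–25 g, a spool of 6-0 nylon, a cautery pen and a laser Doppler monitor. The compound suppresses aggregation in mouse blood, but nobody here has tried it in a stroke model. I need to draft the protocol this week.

My first concern is whether the controls will have anything to treat. Nylon alone obstructs the artery mostly by filling it, and pulling it out can bring back more than four-fifths of the flow. Restoring baseline would then gain me under 20 percentage points, which scatter could easily hide. I will therefore coat the filaments with collagen to activate platelets. If recovery falls to about a third, I have some 60 points to work with.

1. I will cut 20 mm lengths and blunt, mark and disinfect them first, because heat and solvents could spoil the coating.
2. I will dip the insertion ends repeatedly in a 1 mg/ml suspension of fibrillar aggregometry collagen and air-dry them. I cannot assume gelatin or soluble culture collagen would work.
3. My target is about 5 µg per filament. There is no established dip count or coated length, so I will weigh twenty on a microbalance, work toward a dry gain of 100 µg, and then hold the routine constant.
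4. I will remeasure the tips, store them dry, and use no heparin.
5. I will pilot coated and bare filaments of the same diameter in mice given vehicle. Percent flow is 100 × signal / preocclusion baseline, and it must drop below 20%. The filament comes out at 60 minutes, and recording continues for another 60.
6. If coated animals recover almost completely, I will check the collagen's activity and load. If too many die, I will use less. The pilot variance will set my group sizes.
7. In the drug experiment, I will exclude perforations and failed occlusions. Poor reflow alone stays in, since it is my outcome. At 48 hours I will assess neurological scores and swelling-corrected infarct volume.

I cannot skip the pilot, because support for the coating is preliminary. The deficit appears treatable, but cerebral thrombi have not been shown directly, and I have no benchmark for conventional antiplatelet drugs in this model.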